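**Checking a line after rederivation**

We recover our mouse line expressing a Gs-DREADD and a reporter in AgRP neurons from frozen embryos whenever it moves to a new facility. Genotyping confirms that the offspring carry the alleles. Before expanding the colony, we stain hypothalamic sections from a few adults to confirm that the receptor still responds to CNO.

1. Make phosphorylated CREB (pCREB) the deciding stain. Gs can raise it in these neurons without detectably inducing c-fos, the marker suited to Gq.
2. Use fed mice shortly after lights-on, because fasting elevates pCREB.
3. Perfuse two hours after CNO (1 mg/kg intraperitoneally). Include saline-treated carriers and CNO-treated reporter-only mice to separate receptor signalling from injection and drug effects.
4. Compare each mouse's percentage of reporter cells containing pCREB across groups, since animals are the replicates.
5. Record c-fos too, as the evidence is limited, but never retire the line for lacking it.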